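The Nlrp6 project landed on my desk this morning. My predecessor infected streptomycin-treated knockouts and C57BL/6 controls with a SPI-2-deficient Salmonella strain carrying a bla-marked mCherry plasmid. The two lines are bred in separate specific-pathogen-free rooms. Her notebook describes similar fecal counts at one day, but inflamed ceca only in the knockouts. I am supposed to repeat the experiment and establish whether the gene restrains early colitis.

The quiet controls are what I need to explain first. It is tempting to assume that SPI-1 ensures early colitis, but with SPI-2 missing, streptomycin can leave well-colonized mice nearly uninflamed. That depends on their microbiota, so two rooms could produce an apparent genotype effect.

I will switch every group to ampicillin, which can lift day-one lipocalin-2 by about two orders of magnitude in poorly responding colonies. I will also cross heterozygotes to obtain littermates.

First I will check that the mCherry stock is still resistant, since leftover drug could otherwise suppress it. Each mouse then gets a single gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, followed after 24 hours by 5 × 10^7 CFU orally.

The supporting evidence is limited, and plasmids can alter virulence, so I will pilot this exact strain here. I want low baseline lipocalin-2, then day-one values comfortably over 200 ng/g, roughly 10^9 CFU/g feces and matching histology. Only then will I interpret a difference between littermates.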